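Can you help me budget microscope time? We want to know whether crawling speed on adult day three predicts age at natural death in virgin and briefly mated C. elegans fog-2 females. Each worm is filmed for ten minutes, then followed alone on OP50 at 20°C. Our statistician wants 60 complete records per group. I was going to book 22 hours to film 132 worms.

Book about 50 hours, because only 40–45% of filmed females may die of old age. Vulval rupture can claim over half the virgins, although few crawl off. Mated females rarely rupture, but about half suffer internal hatching even after a single day with males. Film 60 / 0.40 = 150 per group, counting only confirmed matings in the mated group. Your predictor will apply to worms escaping those fates, so refit it counting both as deaths. These rates do not hold in every lab, so follow a pilot until death before committing funds.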